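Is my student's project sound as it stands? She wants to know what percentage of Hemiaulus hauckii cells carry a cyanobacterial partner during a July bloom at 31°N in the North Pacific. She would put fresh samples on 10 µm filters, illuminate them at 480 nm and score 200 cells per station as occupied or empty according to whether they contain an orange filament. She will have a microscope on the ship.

It needs one change. In these blooms the symbiont can fluoresce red and be invisible on filters, so she could score almost fully occupied chains as empty. Orange filaments in other host species would not validate that result, and intact cells on glass usually conceal the red form too.

Have her gently crush live cells on glass at sea, tease out the contents and seek trichomes with heterocysts of any colour, using transmitted light and fluorescence optics that pass red. She should record a cell as empty only after dispersing its contents.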